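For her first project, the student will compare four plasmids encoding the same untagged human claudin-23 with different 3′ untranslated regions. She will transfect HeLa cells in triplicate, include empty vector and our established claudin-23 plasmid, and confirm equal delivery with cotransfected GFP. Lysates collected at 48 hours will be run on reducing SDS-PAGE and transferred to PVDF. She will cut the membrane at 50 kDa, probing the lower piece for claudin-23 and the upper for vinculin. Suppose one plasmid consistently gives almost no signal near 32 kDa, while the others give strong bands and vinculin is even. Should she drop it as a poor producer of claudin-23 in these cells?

The band reports claudin-23 that was extracted, ran as a monomer and bound the antibody. A missing band could mean little protein, but it could also mean protein that stayed in the pellet, ran elsewhere or went unrecognized. I need to ask whether any of those could single out one plasmid.

Poor delivery is covered by GFP, and uneven loading by vinculin. The strong bands from the other constructs show that the antibody and transfer work at this size, while empty vector and the established plasmid identify the band. Consistency across replicates argues against a bubble or a bad well.

The cut at 50 kDa gives me more pause. Claudins are membrane proteins that can aggregate or form SDS-resistant oligomers, and a dimer near 64 kDa would be on the piece probed only for vinculin. If she were comparing mutants or tags, that could easily mislead her. Here, though, all four plasmids encode the same polypeptide, made in the same cells and processed the same way, and the others show that it runs well as a monomer. Could this plasmid make so much that it aggregates? I would then expect a substantial monomer band alongside the larger species, rather than its near disappearance.

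A 3′ untranslated region can influence where a protein is made and which partners it meets. To explain this result, however, it would have to move nearly all of the protein into an insoluble or modified form that the other constructs largely avoid. Reduced mRNA stability or translation is a far more ordinary effect of these regions. A cloning error is also possible, but that would change why this plasmid performs badly without making it a better producer.

I see little risk that she is overlooking abundant claudin-23. She can drop that plasmid as a poor producer in HeLa cells under these conditions and carry on with the others.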